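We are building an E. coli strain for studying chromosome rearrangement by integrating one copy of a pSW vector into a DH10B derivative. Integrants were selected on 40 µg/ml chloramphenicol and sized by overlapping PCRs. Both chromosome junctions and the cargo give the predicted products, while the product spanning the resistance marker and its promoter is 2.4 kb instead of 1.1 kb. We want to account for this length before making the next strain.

Begin with what a colony must do to be sampled. It must make enough resistance enzyme from a single cat gene to grow on the plate, so any change that helps will be overrepresented.

DH10B can carry IS10. When this element lands about 50 bp before the cat start codon, its outward-facing promoters probably raise expression, although that explanation is inferred. Products spanning the site then obey this relation:

Observed length = designed length + 1.3 kb.

Here, 1.1 + 1.3 = 2.4 kb. Products from elsewhere stay unchanged, which is why correct junctions and cargo cannot validate the strain. Sequence the long product, looking for IS10 between 9 bp direct repeats.

Since the antibiotic supplies the advantage, the remedy is to weaken selection before any colonies form. Repeat the integration with about 10 µg/ml in plates and broth, checking that this suppresses the parent, and passage as little as possible.

Even then, many single-copy integrants, perhaps most, may carry IS10. Screen every candidate across the cat promoter, keep one giving 1.1 kb, and consider a verified IS10-free parent.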